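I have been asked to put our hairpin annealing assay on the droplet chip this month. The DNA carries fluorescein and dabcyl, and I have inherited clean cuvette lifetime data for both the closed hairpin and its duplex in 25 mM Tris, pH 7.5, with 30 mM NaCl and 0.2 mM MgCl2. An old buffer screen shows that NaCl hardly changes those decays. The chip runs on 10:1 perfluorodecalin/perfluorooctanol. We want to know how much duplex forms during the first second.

My first instinct is to keep the buffer, but that screen was done without any oil present. In this carrier, low salt can distort a hairpin's decay even when the cuvette decay ignores salt completely. If I fitted such curves with my inherited references, I could count the distortion as annealing.

So I will start at 150 mM NaCl, with 1 µM hairpin and the same Tris and magnesium. Every aqueous syringe gets that buffer, or mixing will dilute the salt again.

Before any kinetics, I will record hairpin and finished duplex in both formats in the new buffer, comparing individual lifetimes and amplitudes. If they disagree, I will raise the salt in both until they converge. Failing that, I will try a better-passivating surfactant and repeat the comparison. Equilibrated samples must also look the same all along the channel.

The interface seems responsible, but the mechanism is unsettled, so I cannot predict whether my decay would get faster or slower. The 150 mM figure rests on one system, and agreement with my own cuvette data will decide whether it is enough.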